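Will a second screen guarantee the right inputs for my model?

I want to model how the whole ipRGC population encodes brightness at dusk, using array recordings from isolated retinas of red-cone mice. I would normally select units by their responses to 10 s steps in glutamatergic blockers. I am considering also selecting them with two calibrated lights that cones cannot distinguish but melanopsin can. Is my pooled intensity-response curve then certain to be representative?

No, although the second screen is worth piloting. Blockade with such steps can leave out roughly two in three putative ipRGCs, so your curve could describe only a subset. The cone-matched screen can find a largely different set. However, neither detects currents too weak to affect spikes, and the added units might receive their melanopsin signal indirectly.

Present the matched lights before the blockers, both bright enough that rods should transiently saturate. Select units with extra sustained or prolonged firing to the melanopsin-high light and no equivalent rise at onset. Then run blockade and admit units that pass either screen. On limited evidence, a third or so of each group could be false, which you can assess in melanopsin knockouts.

Labs don't all see the same benefit, so check a few retinas before modelling. Discard the new screen if shuffled trial labels yield as many extra units. If 60 s steps under blockade recover most of them, use longer steps. Otherwise keep both screens, and fit each group separately before pooling.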